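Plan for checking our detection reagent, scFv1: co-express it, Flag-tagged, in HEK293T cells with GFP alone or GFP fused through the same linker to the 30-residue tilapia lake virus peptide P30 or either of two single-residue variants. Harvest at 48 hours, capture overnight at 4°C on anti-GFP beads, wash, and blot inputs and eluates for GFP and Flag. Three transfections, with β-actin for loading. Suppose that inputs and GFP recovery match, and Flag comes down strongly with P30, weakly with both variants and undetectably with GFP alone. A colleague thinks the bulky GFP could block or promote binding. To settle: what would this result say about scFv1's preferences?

The result would show that scFv1 prefers P30 to either variant in this assay, with each substitution weakening binding without abolishing it. Matched inputs and GFP recovery rule out differences in expression or capture.

GFP's bulk is very unlikely to explain the pattern. GFP alone brings down no Flag, so it is not supplying the binding, and the strong P30 pull-down shows that the peptide is accessible. All three fusions share the same tag and linker, so any steric effect should apply about equally to peptides differing by one residue. Record the ranking as P30 above both variants, with both positions contributing to recognition, directly or through peptide conformation.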